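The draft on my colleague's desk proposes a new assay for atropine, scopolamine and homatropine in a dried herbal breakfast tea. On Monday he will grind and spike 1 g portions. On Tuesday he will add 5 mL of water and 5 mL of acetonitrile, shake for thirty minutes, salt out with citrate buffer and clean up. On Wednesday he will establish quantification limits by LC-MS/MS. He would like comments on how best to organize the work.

Rewrite Tuesday around acetonitrile with no water. Wetting is customary for pesticides in dry goods, but at this ratio, with citrate salts, it leaves tropane spikes in herbal tea with smaller peaks. Your thirty-minute shake won't win that signal back, so Wednesday's limits would rest on the weaker response.

Keep the wetted preparation as a comparison, with its acetonitrile volume, salts and shaking matched to the dry one. Each needs three kinds of sample.

The first is blank tea spiked before extraction. The second is blank tea whose final extract receives the equivalent spike. Working from raw areas, divide the first by the second. A drop in that quotient on wetting shows additional preparation loss, while a drop in the second area shows additional suppression.

The third is naturally contaminated tea, which you should order now. Good spike signal cannot establish that dry solvent reaches alkaloids enclosed in plant tissue.

Postpone the quantification limits until you have all three results, then establish them on the dry extraction unless the results support wetting.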